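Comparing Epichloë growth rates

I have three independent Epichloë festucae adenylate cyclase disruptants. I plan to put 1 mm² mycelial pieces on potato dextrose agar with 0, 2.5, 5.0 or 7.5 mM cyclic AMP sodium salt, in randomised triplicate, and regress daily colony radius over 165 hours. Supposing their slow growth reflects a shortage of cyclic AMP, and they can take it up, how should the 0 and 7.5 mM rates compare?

Your slope measures how quickly the leading hyphae advance across the agar. It is largely independent of inoculum size and, if you fit the linear part, of the initial recovery lag. It doesn't measure biomass, so a colony that branches less and spreads more thinly will score as faster. That suits your question, because restored extension is the response you're looking for.

The main alternative is that the supplement changes growth regardless of the mutation. At the top dose you add 7.5 mM sodium and roughly 15 mOsm, which is small beside the more than 100 mOsm already supplied by the glucose. The sodium salt should shift pH little, unlike the free acid. Breakdown products could provide some nutrients, but potato dextrose agar is already rich, so they are unlikely to accelerate extension much. If there were no specific rescue, I'd expect these effects to leave the rates nearly flat across doses, with the colonies still compact.

Too much cyclic AMP signalling could also inhibit growth and hide a rescue. However, this charged molecule enters cells inefficiently and is degraded by phosphodiesterases, so millimolar concentrations outside are reasonable for replenishing a depleted pool. Overshoot might flatten the top of the dose response, but it would have to be severe to cancel the benefit to cells that cannot make their own. Your intermediate doses would help reveal that.

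On your assumptions, all three disruptants should extend faster at 7.5 mM than at 0 mM, moving towards the wild-type rate without necessarily reaching it. The 2.5 and 5.0 mM rates should generally lie between them, possibly levelling off. Running wild type on the same plates' recipe would show how complete the rescue is, and I'd expect it to gain little or nothing from the supplement.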